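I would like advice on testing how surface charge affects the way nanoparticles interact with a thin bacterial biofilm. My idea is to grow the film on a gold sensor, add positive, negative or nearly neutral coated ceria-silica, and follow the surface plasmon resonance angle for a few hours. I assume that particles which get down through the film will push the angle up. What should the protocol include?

Above all, include the reflectivity at the lowest point of the dip. Expect the angle to fall for about eight hours with every charge, making a short comparison uninformative. During that fall, minimum reflectivity rises with positive particles and stays flat with the rest, likely because the positive ones reach the base and scatter or absorb light.

This is established for day-old Staphylococcus aureus ATCC 25923 and roughly 190 nm particles with polyethyleneimine-based coatings, so check it if your system differs.

Collect complete scans during growth, then inject at the plateau, using 100 μg/mL at 37°C and 50 μL/min. Fit angle and minimum reflectivity without rescaling the dips. Express each as a change since injection, and subtract the same change in a particle-free channel.

Only the lowest 300–400 nm is sensed, so particles higher up can go unseen. Claiming early arrival at the base requires hydrated imaging at 3–4 hours of positive, negative and untreated channels, with particle brightness calibrated.

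Take sustained rising reflectivity as your early evidence of strong interaction, and extend the run to 24–48 hours to catch the later angle rise.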